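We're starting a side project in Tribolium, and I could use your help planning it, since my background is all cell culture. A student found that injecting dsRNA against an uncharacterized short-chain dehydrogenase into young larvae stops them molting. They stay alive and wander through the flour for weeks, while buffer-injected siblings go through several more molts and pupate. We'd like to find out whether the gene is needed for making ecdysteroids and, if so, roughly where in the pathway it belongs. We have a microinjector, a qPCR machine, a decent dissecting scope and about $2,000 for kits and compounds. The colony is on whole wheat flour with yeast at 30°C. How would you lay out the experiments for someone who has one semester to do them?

I'd first ask whether 20E restores molting and whether ecdysteroids are low, then place the gene using intermediates.

1. In weeks 1 to 4, repeat the knockdown with two nonoverlapping dsRNAs and a GFP dsRNA control, at about 1 µg/µl. Include shade or phantom dsRNA as a positive control, and confirm knockdown by qPCR against RpS3. Keep 20 to 30 size-matched larvae per group individually in wells of flour, so you can count shed skins.
2. In weeks 4 to 8, inject arrested larvae with vehicle or 20E, piloting roughly 10, 50 and 250 ng each. Score new cuticle as well as shedding, since induced molts are often incomplete.
3. Meanwhile, run a 20E ELISA on methanol extracts from several times across the instar, because controls peak briefly. Add qPCR for E75 and HR3. Low titers plus rescue support a production defect, while normal titers without rescue suggest a response defect.
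4. In weeks 9 to 13, try ecdysone and, if obtainable, 5β-ketodiol by injection, and cholesterol and 7-dehydrocholesterol at about 0.5% in flour. Compounds downstream of the block should rescue, but trust failures only if that compound rescues a known upstream knockdown.

Budget roughly $800 for ELISAs, $600 for dsRNA and qPCR, and $600 for compounds. My bet is the Black Box, where the dehydrogenase Shroud acts, so check first whether yours is its ortholog.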